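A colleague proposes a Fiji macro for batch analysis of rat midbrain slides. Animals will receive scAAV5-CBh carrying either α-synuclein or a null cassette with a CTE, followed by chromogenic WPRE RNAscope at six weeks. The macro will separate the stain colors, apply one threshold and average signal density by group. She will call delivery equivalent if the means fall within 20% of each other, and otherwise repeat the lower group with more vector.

Her rule risks repeating a properly dosed control group. This null's density stays below that of α-synuclein even with half again as much vector. Nobody yet knows why, so the gap cannot diagnose underdosing.

The macro should instead map the extent of labeling through the target. She should also equalize stocks by droplet digital PCR and, since spread might overlook a feeble preparation, measure tissue vector DNA alongside staining in several rats before degeneration. Deficient null DNA warrants inspecting the lot and injections. Given good coverage and matching DNA, she should accept the controls at their present dose.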